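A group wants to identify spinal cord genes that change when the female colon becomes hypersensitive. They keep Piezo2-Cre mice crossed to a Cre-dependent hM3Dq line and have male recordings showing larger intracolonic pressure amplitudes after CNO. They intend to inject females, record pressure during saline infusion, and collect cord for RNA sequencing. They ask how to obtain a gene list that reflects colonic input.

Every recording and RNA sample reflects all the receptor-bearing cells that CNO reaches. Here these span the Piezo2 lineage, so females develop dyspnea or die, confounding both measurements. Lower doses and intrathecal delivery leave that distribution unchanged, and neither has proved usable.

It follows that expression must be narrowed. Inject retrograde AAV-hSyn-DIO-hM3Dq-mCherry into the colonic wall of Piezo2-Cre mice without the hM3Dq allele, wait two months, and compare 2 mg/kg intraperitoneal CNO with vehicle, monitoring breathing.

Because activation may not sensitize females, include male positive controls, and verify labeling and increased female pressure responses before attributing any gene to hypersensitivity.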